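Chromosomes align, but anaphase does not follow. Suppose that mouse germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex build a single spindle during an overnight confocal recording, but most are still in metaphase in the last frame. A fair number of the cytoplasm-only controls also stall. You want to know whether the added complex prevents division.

This arrest depends on the imaging procedure, and the same transfer does not produce it in unfilmed oocytes. Recording controls alongside cannot exclude an artifact, since the groups may tolerate imaging differently. Stalling controls are an added warning.

Repeat the fusion, leaving some reporter-injected transfers and controls in the incubator. When the recording ends, score polar body extrusion in all four groups and confirm segregation with chromosome spreads. Log the stall as a failure under live imaging, and charge the complex only with whatever deficit remains between the unfilmed groups.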